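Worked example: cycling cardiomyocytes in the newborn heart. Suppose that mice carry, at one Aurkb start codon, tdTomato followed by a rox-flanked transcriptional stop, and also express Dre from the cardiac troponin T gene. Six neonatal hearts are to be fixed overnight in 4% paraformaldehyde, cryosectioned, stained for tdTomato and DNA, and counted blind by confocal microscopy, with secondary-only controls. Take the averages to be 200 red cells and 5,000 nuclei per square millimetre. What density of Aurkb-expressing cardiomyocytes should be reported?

The order of the cassette matters here: tdTomato comes before the stop. A transcriptional stop can only block what lies downstream, so the Aurkb promoter will produce tdTomato whether or not Dre has acted. One might worry about a leaky stop labelling other cells, but even a perfect stop in this position would leave them red. Expressing Dre from the troponin T gene therefore does not restrict the label to cardiomyocytes.

That makes a large difference in a newborn heart, where fibroblasts, endothelial cells and other non-myocytes are also proliferating and could account for much of the count. A DNA stain cannot reliably identify the cell types, and secondary-only controls cannot help because the tdTomato in those cells is real.

No density of Aurkb-expressing cardiomyocytes can be reported from these data. The supported result is 200 tdTomato-positive cells of all types per square millimetre, or about 4 per 100 nuclei (200 divided by 5,000), representing current or recent Aurkb expression.

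To obtain the cardiomyocyte figure, stain further sections for troponin T or alpha-actinin, add a membrane marker such as wheat germ agglutinin to resolve cell boundaries, and count only red cells identified as cardiomyocytes. Littermates lacking Dre should also have red cells, which would confirm the design fault. For genetic restriction, the allele must be rebuilt with the rox-flanked stop ahead of tdTomato.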